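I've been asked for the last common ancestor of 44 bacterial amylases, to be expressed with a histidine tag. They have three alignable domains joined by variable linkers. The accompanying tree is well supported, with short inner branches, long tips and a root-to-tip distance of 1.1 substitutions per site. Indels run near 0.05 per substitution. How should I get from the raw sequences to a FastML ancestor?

I have one trustworthy piece of knowledge, the tree, and two stages that could use it. It's tempting to feed it to both. But a heuristic stage carries no guarantee that truer input gives truer output everywhere, and a setting that wins on average can lose at my one target.

For reconstruction, the tree is the model of history. For alignment, it steers a heuristic, and what that does has to be learned program by program. On simulated families like mine, the true guide helps PRANK at all depths, whereas PAGAN and Clustal Omega gain at most nodes and deteriorate near the root. The reason is unknown. Reaching for PAGAN plus my tree could therefore spoil the only protein we intend to make.

MAFFT's thorough modes do best at this depth, so with three domains I'll use E-INS-i, `--genafpair --maxiterate 1000`. Guided PRANK will be my second opinion. Both alignments go untrimmed into FastML with the trusted tree, marginal reconstruction and likelihood-based indel inference.

Splitting homologous residues across columns appears more harmful than merging unrelated ones, probably because spare columns become false ancestral residues. I'll therefore query any ancestor much longer than the modern amylases, and flag every disagreement between the two before ordering a gene.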